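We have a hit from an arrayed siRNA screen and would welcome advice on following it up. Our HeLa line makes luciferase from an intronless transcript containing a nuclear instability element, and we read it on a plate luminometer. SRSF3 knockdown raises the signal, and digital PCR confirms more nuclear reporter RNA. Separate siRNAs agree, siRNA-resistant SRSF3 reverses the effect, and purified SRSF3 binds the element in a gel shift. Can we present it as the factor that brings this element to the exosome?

Hits in a screen like yours arise both from removing a factor that recognizes the element and from weakening the machinery that destroys the RNA. SRSF3 can score in either way, because its knockdown in HeLa also lowers the NEXT complex (RBM7, ZCCHC8 and MTR4), which feeds RNA to the nuclear exosome. Your siRNAs and rescue argue against off-target effects, but restoring SRSF3 may restore NEXT too. The gel shift establishes only binding.

I would proceed in this order, giving priority to the first step.

1. Scale up the control, knockdown and rescue wells for a western covering RBM7, ZCCHC8, MTR4, SRSF3, RRP40 and a loading control. Treat any NEXT hits likewise, as those knockdowns can drag down other subunits or SRSF3.
2. Estimate each loss from a titration of control lysate. There is no firm figure to expect, and a missing band may only reflect a poor antibody.
3. For each reduced protein, look at transcript abundance and splicing. Digital PCR cannot stand in for the western, since protein can drop while mRNA stays normal.
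4. Put SRSF1 and SRSF7 knockdowns through the same panel to see whether the loss is particular to SRSF3.
5. Add a promoter upstream transcript to your nuclear RNA assay, with RRP40 siRNA as the positive control. An increase alongside the reporter points toward a wider failure of decay.
6. Supply the depleted partners and repeat the panel. A reporter that stays high tells you little while any subunit remains low.
7. Disrupt the element's SRSF3 sites and measure RNA decay without any knockdown. Assay nucleus and cytoplasm, because SRSF3 also affects export and hence light output.

Meanwhile, present SRSF3 as promoting reporter turnover, and state that reduced NEXT could account for some or all of the hit. Direct recruitment may operate as well.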